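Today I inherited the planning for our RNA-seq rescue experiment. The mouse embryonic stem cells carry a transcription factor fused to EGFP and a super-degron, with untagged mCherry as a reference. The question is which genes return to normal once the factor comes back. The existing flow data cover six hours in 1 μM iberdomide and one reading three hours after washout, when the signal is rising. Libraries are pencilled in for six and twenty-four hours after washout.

I should redo the flow pilot around 10 nM before committing any libraries. At 0.1–1 μM, tagged EGFP's rise at 3 h gives way to a fall by 6 h, and an extra wash does not rescue it. If our factor does likewise, I would label genes irreversible while their regulator was still depleted. With 10 nM, wild-type mouse cereblon clears the reporter nearly as quickly, and about 70% is present from 3 h through 24 h after washout.

My pilot will use 6 h exposures to 1, 3, 10 and 30 nM, followed by a rinse and fresh medium. I need matched, washed vehicle controls and continuously treated controls. Readings go before treatment and at 0, 3, 6 and 24 h after washout, each scored as geometric-mean (EGFP − background)/mCherry in mCherry-positive cells, relative to vehicle.

Sequencing gets the lowest sufficiently depleting dose whose recovery holds at both harvest times. Our fusion may behave differently from the reporter, so I will measure an aliquot of each harvest. Even then, incomplete gene recovery could reflect incomplete protein recovery.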